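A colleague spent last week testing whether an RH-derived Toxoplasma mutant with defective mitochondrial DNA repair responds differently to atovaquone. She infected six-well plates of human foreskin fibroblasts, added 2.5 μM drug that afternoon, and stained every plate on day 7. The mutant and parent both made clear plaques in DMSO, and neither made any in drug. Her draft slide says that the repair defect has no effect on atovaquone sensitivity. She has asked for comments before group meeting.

The slide claims more than these plates can show. A plaque requires both survival and enough growth to destroy a visible patch of cells. Parasites with impaired mitochondrial DNA repair may survive atovaquone but multiply so slowly that their wells look just like those of a killed strain on day 7. She should repeat the assay and give the treated plates about 12 days.

She should seed roughly 500 tachyzoites per confluent well, adding a complemented line to the comparison. After 4–5 hours of drug-free invasion, she should aspirate the uninvaded parasites and add DMSO or atovaquone, ideally at 1.5, 2.5 and 3 μM. The drug must stay on until fixation, since washing it out would turn this into a recovery assay.

The scoring plates should sit undisturbed while she checks spare treated plates under high magnification on days 5 and 7. Groups of healthy vacuoles with no surrounding clearing would reveal the survivors that her first endpoint could have missed.

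One treated set should be fixed on day 5. The DMSO wells belong on their own plates, fixed on days 5–7 before plaques merge. The main treated plates should all be fixed together around day 12. That date has support from only one lineage, so she should adjust it according to when the spares become countable.

After methanol fixation and crystal violet staining, she should count even the small plaques under a stereomicroscope. Each strain's percent survival is 100 × treated plaques / DMSO plaques, reported with both fixation times. Many plaques on day 5 would point to resistance, and late plaques alone to tolerance.

If the mutant does survive better, she should reassay survivors from an unfixed well. Equally delayed plaques with high survival would argue against rare variants. A parallel extended assay in clindamycin would test specificity. Rescue by complementation may be incomplete because existing DNA damage can remain. Her revised slide should not claim continuous replication, since dormancy followed by regrowth as the drug decays would also produce late plaques.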